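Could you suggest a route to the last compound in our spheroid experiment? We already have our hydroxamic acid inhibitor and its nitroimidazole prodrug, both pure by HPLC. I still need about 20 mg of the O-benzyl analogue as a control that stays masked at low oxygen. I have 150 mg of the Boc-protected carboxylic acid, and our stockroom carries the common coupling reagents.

Couple your acid to O-benzylhydroxylamine with PyBOP and triethylamine in THF, allowing an extra equivalent of base if you use the hydrochloride. Expect about 60–90%, then remove the Boc protection and purify.

The order needs changing when the group being installed is 1-methyl-2-nitroimidazol-5-ylmethyl. That hydroxylamine is unstable, so the protected hydroxamic acid is made first and alkylated. Your control needs only the stable benzyl reagent, and ordinary coupling guarantees the oxygen linkage. Confirm by HPLC that it contains no free inhibitor before dosing the spheroids.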